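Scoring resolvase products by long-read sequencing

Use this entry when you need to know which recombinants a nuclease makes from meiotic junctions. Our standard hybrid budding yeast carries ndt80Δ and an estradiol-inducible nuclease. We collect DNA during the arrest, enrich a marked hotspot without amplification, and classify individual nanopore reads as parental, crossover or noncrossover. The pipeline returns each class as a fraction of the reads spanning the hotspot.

The ndt80Δ arrest halts meiotic progression but leaves double-strand breakage running. Fresh intermediates keep becoming noncrossovers, and an induced nuclease probably diverts some of them. Subtracting an uninduced library therefore removes too many noncrossovers and can suggest crossover specificity at any read depth.

1. Use the REC104-FRB anchor-away derivative, so that breakage can be stopped on demand. Keep Sgs1, because normal crossover-designated junctions need it to form efficiently.
2. Wait until Zip1 staining shows 80–85% full synapsis, so that junctions have accumulated.
3. Add 1 µg/mL rapamycin and allow about an hour for existing breaks to clear. Confirm in a pilot that products have stopped rising, because the calculation depends on this most.
4. Take a baseline sample, then add 4 µM β-estradiol to half the culture. The other half tests whether the background stays flat.
5. Sequence both halves four hours later. If uninduced products rose, check depletion and repeat with later induction.
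6. Divide the induced half's gain in crossover fraction by its gain in noncrossover fraction. Unbiased resolution gives roughly one, but do not interpret small departures.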